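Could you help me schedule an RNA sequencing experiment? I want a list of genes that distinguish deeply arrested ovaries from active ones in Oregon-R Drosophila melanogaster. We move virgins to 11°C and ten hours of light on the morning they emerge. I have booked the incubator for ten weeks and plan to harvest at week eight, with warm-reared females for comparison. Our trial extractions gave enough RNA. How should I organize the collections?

Settle the harvest date first. By week eight, around half the females may be making yolk despite the cold. Their larger ovaries would contribute disproportionately to pooled RNA, so your arrested sample could largely report egg production. Harvesting at one or two weeks has the same weakness, because yolk commonly appears early before becoming scarce near week three.

Run a pilot with dissections at weeks 0, 1, 2, 3, 4, 6 and 9, using four independent vials of ten each time. Plot the fraction of females with any chamber at stage 8 or beyond, and record degeneration. Check that new adults lack yolk and that females kept a week at 25°C have it. Rewarm spare flies at week three, expecting some mature eggs within a week.

Harvest a fresh cohort at your pilot's minimum. Three weeks is a reasonable provisional booking, but that estimate comes from one laboratory and can shift with the stock. Stage ovaries as you collect them, keep yolky ones out of the arrested pools, and report how many you excluded.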